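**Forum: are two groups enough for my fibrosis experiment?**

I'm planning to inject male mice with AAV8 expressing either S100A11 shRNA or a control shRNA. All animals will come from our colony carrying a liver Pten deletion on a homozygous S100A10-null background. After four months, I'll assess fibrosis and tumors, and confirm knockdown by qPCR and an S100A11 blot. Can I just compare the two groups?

The detail that matters is that both groups are S100A10-null, and it means that you can.

In male Pten-deficient mice that make S100A10, a month or more of S100A11 shRNA strips away some of that protein. Its mRNA is unaffected and short cultures look clean, so it takes a liver blot to notice. That complicates interpretation, because S100A10 silencing by itself lowers diet-induced fibrosis and raises tumor number in fatty liver. Its effect on steatosis varies from lab to lab, which is one reason people with a persistent loss need to test S100A10 knockdown alone in their own model.

Your mice have no S100A10 to lose. Its depletion cannot create a difference between your groups, so you have no need to track it, restore it or silence it separately.

Run the experiment in the ordinary way:

1. Randomize age-matched males between the vectors, spreading litters across groups, and give equal doses.
2. Confirm by liver qPCR that S100A11 mRNA falls relative to the control-shRNA group, using stable reference genes.
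3. Confirm the protein reduction with your S100A11 blot. Include the four-month livers, because knockdown can weaken to roughly half by ten weeks.
4. Score fibrosis blind to treatment, sampling the same lobes in every mouse.
5. Record tumor number and tumor volume as separate outcomes, since a treatment can shrink tumors without making them fewer.
6. Compare the groups with the mouse as the unit of analysis, and give effect sizes with confidence intervals.

When you write it up, state that the result describes S100A11 knockdown in Pten-deficient liver on an S100A10-null background. Go ahead with your two groups.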